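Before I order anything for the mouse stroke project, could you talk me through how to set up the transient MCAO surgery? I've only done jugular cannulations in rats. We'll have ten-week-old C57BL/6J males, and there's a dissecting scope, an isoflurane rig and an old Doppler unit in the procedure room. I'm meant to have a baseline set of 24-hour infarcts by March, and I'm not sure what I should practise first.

Practise the neck dissection on cadavers first, especially freeing the carotid from the vagus and exposing the pterygopalatine artery. Your cannulation skills will transfer, but get someone experienced to watch your first attempts, and allow six to eight weeks and 20 to 30 mice.

Check your animal approval and test the Doppler before ordering, since it must be a laser unit with a fine probe. You'll need silicone-coated filaments (0.21 to 0.23 mm tips for roughly 25 g mice, with 1.5 mm coating), two fine forceps, spring scissors, microclips, 7-0 silk, a feedback heating pad and TTC.

1. Induce with 3 to 4% isoflurane, maintain at 1.5% and hold 37°C. Give local bupivacaine and your approved analgesic, typically buprenorphine at 0.1 mg/kg.
2. Glue the probe to the skull about 1 mm behind and 5 mm lateral to bregma.
3. Through a midline neck incision, ligate and divide the occipital artery and distal external carotid. Temporarily tie the pterygopalatine to limit collateral flow. Leave the common and internal carotids open, since closing them or using a long coating can infarct the hippocampus and thalamus in many B6 mice.
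4. Tension sutures on the external stump to control bleeding, keeping clips ready. Nick it, insert the filament and snug a tie around it. Advance 9 to 10 mm from the bifurcation, stopping at slight resistance and a flow drop of about 80% or more. Resistance at about 5 mm usually means the pterygopalatine artery, so withdraw and aim more medially.
5. Wait 60 minutes, withdraw, tie the stump and release the pterygopalatine, confirming reflow. Try 45 minutes if strokes are too severe.
6. Give 0.5 ml warm saline subcutaneously, warm recovery and wet food on the floor, with humane endpoints agreed beforehand.
7. At 24 hours, stain 1 mm slices in 2% TTC for 15 minutes at 37°C and correct volumes for oedema. Check the skull base for blood, which suggests you advanced too far. Inspect posterior slices too, since an open carotid may not spare them in every lab.

Entering through the common carotid is easier if the stump defeats you, but leaves that artery tied and risks those posterior infarcts. Start your baseline of 10 to 12 mice once five consecutive animals survive with similar infarcts, and stagger deliveries so their ages match.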